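Protein chemists naturally assume that a cysteine-directed dye lands on cysteine. When that site is blocked by a disulfide, however, extending the incubation to improve a weak signal attaches dye to amines, producing a bright but wrongly labelled protein.

They likewise trust a sulfur-detecting tag to report what was already present. Yet tagging can split linked subunits, probably at a fragile sulfur bridge, so that pairs are counted as singles. Both methods manufacture the form that is observed.

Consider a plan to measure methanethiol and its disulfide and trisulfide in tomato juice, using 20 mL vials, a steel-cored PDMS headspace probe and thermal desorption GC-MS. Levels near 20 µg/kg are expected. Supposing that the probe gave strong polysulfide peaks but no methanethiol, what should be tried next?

A reactive species that goes missing while its relatives flourish may have been transformed by the measurement. The thiol would then match the vanished pairs, and some polysulfide the spurious singles. Extracting for longer, like prolonging the dye reaction, might only add artefact.

Changing the coating may not help either. In fruit purée, even carbon-containing probes with steel cores can miss methanethiol, possibly through oxidation on steel. Try a thin film beside one glass-jacketed PDMS stir bar, in unstirred headspace for 150 minutes at 40 °C, and desorb them jointly. Because the matrix is new and reports are inconsistent, challenge both samplers with methanethiol alone at 10 µg/kg, requiring a thiol peak without extra polysulfide.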